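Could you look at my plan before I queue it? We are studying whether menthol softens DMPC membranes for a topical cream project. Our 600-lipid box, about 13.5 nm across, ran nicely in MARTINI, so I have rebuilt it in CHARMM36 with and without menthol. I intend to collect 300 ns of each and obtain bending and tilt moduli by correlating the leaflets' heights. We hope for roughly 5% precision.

Widen both boxes first. Leaflets stop moving together at a model-dependent wavevector, qd, about 25% lower for CHARMM36 DPPC (0.82 nm⁻¹) than for MARTINI. You need four distinct nonzero magnitudes of q = (2π/L)√(i² + j²) below 0.9qd, for side L and integers i and j. You probably have two, regardless of duration.

Start near 24 nm, roughly 1,900 lipids, with microsecond-scale runs. Fit the leaflet cross-spectrum C using L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], freeing qd and both moduli. I am extrapolating from DPPC, so recount using each system's fitted qd.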